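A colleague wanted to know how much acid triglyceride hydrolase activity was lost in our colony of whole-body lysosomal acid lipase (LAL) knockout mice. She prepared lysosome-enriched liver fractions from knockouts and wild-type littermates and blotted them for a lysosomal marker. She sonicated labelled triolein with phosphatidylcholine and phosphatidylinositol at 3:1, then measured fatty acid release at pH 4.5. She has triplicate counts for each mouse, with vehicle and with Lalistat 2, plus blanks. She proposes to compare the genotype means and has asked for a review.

Her comparison is sound, and she should go ahead.

This kind of assay can mislead when phosphatidylcholine is the only emulsifier. LAL needs negatively charged phospholipid for full activity, while other acid lipases in liver do not, so knockouts can then look about as active as wild types. A quarter of her phospholipid is phosphatidylinositol, which supplies that charge. She has no reason to reformulate the substrate or repeat the incubations. Bis(monoacylglycero)phosphate would have been an optional extra.

She can finish the analysis in the normal way.

1. Check on the existing blots that lysosomes were comparably enriched in both genotypes, since fatty liver fractionates poorly. Confirm from the bench record that all tubes had the same detergent concentration.
2. Subtract the blank from each count. Convert the result to nanomoles of fatty acid using the specific radioactivity per fatty acid, allowing for extraction recovery and the portion counted.
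3. Divide by incubation time and protein to obtain nmol per hour per mg.
4. Average the triplicates, so that each mouse contributes one value per treatment.
5. Compare the vehicle rates between genotypes with Welch's t test, and give the difference with its 95% confidence interval.
6. Subtract each mouse's Lalistat rate from its vehicle rate to estimate LAL activity. This should be close to zero in the knockouts. List the resistant activity separately in the same units.

Some activity in the knockouts would be unsurprising, because LAL is not the only liver enzyme that hydrolyses triglyceride at acid pH. She should state the emulsion composition in her methods and report the genotype difference as the loss of activity under those conditions.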